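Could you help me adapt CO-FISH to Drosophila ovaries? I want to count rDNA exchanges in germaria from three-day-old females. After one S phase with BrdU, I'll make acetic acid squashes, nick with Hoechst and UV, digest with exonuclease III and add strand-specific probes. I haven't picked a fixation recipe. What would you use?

Your assay assumes that only one strand gets attacked, yet both will sit in a reactive solution first. Chemistry often reaches beyond its intended target while still giving a convincing signal. A dye meant for a protein's cysteine, left too long, attaches to amines, and the wrong product glows too.

Here the acid probably nicks either strand, opening it to digestion. You could get fluorescence on the wrong sister and miscount exchanges.

In testes, the standard 45% acetic acid fixative can produce signal without BrdU within minutes. Ovaries may well behave alike, so start with 13% acetic acid/4% formaldehyde for 4–5 minutes. To validate it, process BrdU-free ovaries alongside. If they show probe signal, reduce the acid further, aiming for a blank control with readable spreads.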